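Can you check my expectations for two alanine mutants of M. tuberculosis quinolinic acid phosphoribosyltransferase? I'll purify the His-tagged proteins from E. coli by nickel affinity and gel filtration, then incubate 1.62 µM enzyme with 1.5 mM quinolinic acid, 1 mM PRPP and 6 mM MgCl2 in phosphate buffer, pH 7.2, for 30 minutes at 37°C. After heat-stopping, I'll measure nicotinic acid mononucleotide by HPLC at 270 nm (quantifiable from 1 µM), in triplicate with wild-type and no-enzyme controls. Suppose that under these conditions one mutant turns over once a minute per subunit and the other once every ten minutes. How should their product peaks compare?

I'll start with how much product each mutant should make. At one turnover per minute, 1.62 µM of subunits working for 30 minutes gives about 49 µM nicotinic acid mononucleotide. At one turnover every ten minutes, the same amount gives about 4.9 µM. I'm taking the enzyme concentration to mean subunits, as is usual.

My first worry is whether this is too little enzyme to reveal a weakened mutant. The 1 µM quantification limit corresponds to about 0.02 turnovers per minute, or one every 49 minutes. The slower mutant is roughly five times above that, so it should not be mistaken for inactive. I would need to lose about 80% of its product, or dilute the sample about fivefold before injection, to change that conclusion. Nothing in the plan implies either.

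Next I wonder whether the faster reaction would flatten off and shrink the difference. It consumes only about 5% of the PRPP and 3% of the quinolinic acid, so depletion is slight and substantial product inhibition is unlikely. PRPP is somewhat labile with magnesium, but both reactions face the same modest loss, and the stated rates already apply to these conditions.

Finally, I consider the heat stop. Heating might convert a little quinolinic acid to nicotinic acid, but that is a different compound from the mononucleotide, and the no-enzyme control would show any interfering peak. A few seconds of extra turnover during warming would add little to a 30-minute incubation.

I therefore expect two quantifiable peaks differing about tenfold in area, corresponding to roughly 49 µM and 4.9 µM product. The assay can distinguish these mutants as planned. If wild type consumes much of the PRPP, I would shorten its incubation before expressing either mutant as a percentage of its activity, but that would not affect the comparison between them.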